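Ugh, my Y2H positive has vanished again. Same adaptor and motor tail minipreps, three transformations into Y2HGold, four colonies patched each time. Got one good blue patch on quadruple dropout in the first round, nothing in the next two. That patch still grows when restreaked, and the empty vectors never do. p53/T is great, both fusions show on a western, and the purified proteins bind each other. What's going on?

Your positive may never have vanished. A real interaction sometimes activates the reporters in only a minority of co-transformants, and if one in ten responds, four colonies will all fail about two-thirds of the time. Since your purified proteins bind, that's my first suspicion.

To check, patch 100 separate colonies lightly onto quadruple dropout with X-α-Gal and onto double dropout, with equal numbers of both empty-vector controls. Don't pool them, as that hides the responding fraction. After three to five days, count the viable colonies that grow and turn blue under selection. Compare with the controls by Fisher's exact test (6/100 against 0/100 gives P of about 0.03). If the excess recurs in an independent transformation, call it positive and report the fraction, even if most colonies fail.

The lone patch could instead carry an autoactivating bait mutation or a host mutation. Clean empty vectors wouldn't catch that, because they're separate transformants. Less likely, it picked up some p53/T yeast or a stray plasmid, which colony PCR across both inserts will check in an afternoon. If the counts stay at background, rescue both plasmids through E. coli, sequence them, and retransform fresh Y2HGold with the pair and with each against the empty partner, scoring as above. Growth with an empty partner means autoactivation. No growth at all points to a host change or copy number. If only the pair grows, now in nearly every colony, look for a mutation or truncation that improves binding.

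The signal may also sit just below threshold, so retest at lower stringency. Adjust individual clones to an OD600 of 0.5, and spot 5 µl of tenfold dilutions on double dropout and on -Leu/-Trp/-His with 0, 1, 2.5 and 5 mM 3-AT. Read at days three to seven beside both empty-vector controls.

If both tests are blank, swap bait and prey, move the GAL4 domains to the other termini, or trim the adaptor to its binding region, since many motor adaptors are autoinhibited. The boundaries of your purified proteins are a good starting point if they differ. I'd give it one round of redesign, then move to co-IP or map with the binding assay that already works. Don't report the lone patch as a positive on its own.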